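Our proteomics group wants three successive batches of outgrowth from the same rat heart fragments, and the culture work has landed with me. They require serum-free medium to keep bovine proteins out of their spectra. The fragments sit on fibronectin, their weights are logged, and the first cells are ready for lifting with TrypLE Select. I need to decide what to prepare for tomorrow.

I need fresh fibronectin ready. Even a short digestion may remove the coating, and without serum, simply refeeding could leave emerging cells nothing to hold, ruining batches two and three. After each of the first two collections, I will rinse out the enzyme, cover plastic and fragments with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, and then replace it with medium. I am extrapolating from scant human evidence, so I will keep some refed-only dishes and compare second-to-first harvest ratios before promising cell numbers.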